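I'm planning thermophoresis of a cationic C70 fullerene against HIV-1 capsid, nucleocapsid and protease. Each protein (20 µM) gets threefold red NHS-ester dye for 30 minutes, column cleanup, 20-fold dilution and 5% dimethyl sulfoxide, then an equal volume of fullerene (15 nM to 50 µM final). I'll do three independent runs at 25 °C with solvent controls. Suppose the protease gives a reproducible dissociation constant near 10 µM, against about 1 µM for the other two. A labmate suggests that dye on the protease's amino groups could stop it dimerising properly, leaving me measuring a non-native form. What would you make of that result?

Let's start with where the dye goes. The protease dimer is held together largely by a sheet formed from its termini, so modifying the N-terminus could matter. But we label at 20 µM, where the protein should be mostly dimeric and that terminal proline is tucked into the interface. Several exposed lysines per subunit compete for dye, and a threefold excess typically leaves roughly one dye per chain or fewer. To explain a tenfold shift, labelling would have to disrupt most of the fluorescent molecules. Surface lysine labelling is unlikely to do that.

What about dilution? We finish at about 0.5 µM or less. Dimer stability depends on pH and salt, so some monomer is possible, particularly near neutrality. But if the fullerene preferred the dimer, a tenfold weakening would require a strongly monomeric population, and nothing here points to that.

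Then we look at the titration range. At 50 µM, a 10 µM interaction is only about 83% saturated, and any fullerene aggregation would be worst at those top points. We should inspect the traces and initial fluorescence there. The incomplete plateau might move the estimate roughly twofold, but wouldn't readily turn 1 µM into 10 µM.

So we'd take the result as showing that the fullerene binds protease roughly tenfold more weakly than capsid or nucleocapsid under these conditions, reporting the constants as apparent values. Dye-induced loss of dimerisation is an unlikely explanation. Comparing labelled and unlabelled protease activity would be a quick reassurance, but we needn't redesign the experiment.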